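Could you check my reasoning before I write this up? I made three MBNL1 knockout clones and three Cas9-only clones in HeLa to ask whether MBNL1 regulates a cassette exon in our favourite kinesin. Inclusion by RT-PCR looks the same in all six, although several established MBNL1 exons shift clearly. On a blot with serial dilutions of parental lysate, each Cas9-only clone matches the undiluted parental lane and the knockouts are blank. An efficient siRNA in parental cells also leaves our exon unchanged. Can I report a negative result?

Yes, you can. A negative result from clones becomes doubtful when the controls have come through selection with much less protein than the starting line. The experiment then compares a little protein with none, and can miss exons that need a normal dose. Your dilution series puts all three controls at the parental level, so you have tested the full drop from normal to zero. The established exons show that you can detect regulation, and the siRNA result argues against adaptation during cloning.

Finish the analysis in the ordinary way.

1. Calculate included/(included + skipped) for each sample, using PCR cycles below saturation.
2. Treat each clone as one biological replicate, and report the knockout minus control difference with its confidence interval, so readers can see how large an effect you exclude.
3. Show the blot, the responsive exons and the knockdown alongside that estimate.

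If the interval is narrow, write that MBNL1 has little influence on this exon in HeLa under your culture conditions. You need no further clones or titrations.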